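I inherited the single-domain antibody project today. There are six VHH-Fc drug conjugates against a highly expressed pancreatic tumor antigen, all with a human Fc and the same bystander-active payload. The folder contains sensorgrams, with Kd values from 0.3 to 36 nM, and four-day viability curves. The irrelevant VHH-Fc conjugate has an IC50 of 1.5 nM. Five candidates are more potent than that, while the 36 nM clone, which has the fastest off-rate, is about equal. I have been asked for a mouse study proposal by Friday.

My first impulse is to cross off the sixth clone, but could it ever have passed? Occupancy at the control's IC50 is C/(C + Kd), which is 1.5/37.5, or 4%. For the tightest clone it is 83%. Avidity may raise these figures, but it looks as though nonspecific uptake or free payload kills the cells before the weak clone has much chance to bind. Even a generous pass mark could reject it for that reason alone.

In a tumor, letting go quickly could help. Tight binders tend to stay on the first cells outside a vessel and disappear faster through their target. I could be crossing off the winner.

My entry criteria will therefore be internalization, specific cell binding after conjugation, and acceptable conjugate quality. I need to titrate binding to several hundred nanomolar or more. I will add antigen-negative cells to the viability work and treat it as a description of payload sensitivity and background. If I cannot house six candidates, I will keep tight, intermediate and moderate binders across epitopes.

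The mice must get equimolar doses with matched drug loading, and the irrelevant conjugate needs its own groups so that I can establish target dependence. One generous dose would probably produce a tie. I will budget for successive threefold reductions until the candidates split, with six to seven weeks of measurements to catch rebound.

To check my explanation, I want extra tumors collected at 24–72 hours and stained for human Fc. Blood sampling must run for three weeks or longer, because clearance differences may not appear in week one.

I will nominate whichever holds tumors down longest at low dose with acceptable tolerability. The case for moderate affinity rests on little evidence and may not transfer to our format. That earns the sixth clone a test, provided it qualifies, and the mice will settle the rest.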